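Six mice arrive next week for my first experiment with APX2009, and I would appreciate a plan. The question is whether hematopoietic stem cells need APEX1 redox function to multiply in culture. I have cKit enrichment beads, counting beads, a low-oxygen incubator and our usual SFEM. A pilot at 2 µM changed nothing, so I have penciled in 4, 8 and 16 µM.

Keep 2 µM as your starting point and add a second medium. SFEM and other albumin-containing formulations foster differentiating cells that secrete inflammatory cytokines. Against that background, losing APEX1's support of basal interferon signaling may cost stem cells little, and your whole dose ladder could come back negative.

Prepare a low-inflammation alternative by supplementing F-12 with 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 100 ng/ml TPO and 10 ng/ml SCF. Every mouse should contribute vehicle and drug wells to both media. Start Lin−cKit+ cells at 100,000/ml on fibronectin under 5% oxygen, exchanging two-thirds of the volume with freshly dosed medium every two or three days. Include 5 µM E3330 for confirmation and an APEX1 nuclease inhibitor, which should hurt both cultures.

Use your beads to enumerate Lin−Sca-1+cKit+CD150+CD48− cells at three and seven days. For each animal, subtract log(drug/vehicle) in SFEM from log(drug/vehicle) in PVA. A mean significantly below zero shows that SFEM understates the effect.

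The mechanism is less certain than the medium dependence, so check cytokines and target engagement in both.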